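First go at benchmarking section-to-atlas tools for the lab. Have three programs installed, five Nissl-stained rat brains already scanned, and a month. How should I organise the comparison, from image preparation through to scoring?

Run all three programs on identical images and score them against hand-placed landmarks that played no part in the fitting.

In week one, choose about 12 sections per brain, spanning front to back and including some damaged ones. Check order, orientation and pixel size, then export at 10 to 20 µm per pixel. Use one atlas version throughout, such as Waxholm Space rat. Reserve one brain for practice and tuning. Also simulate a stack by reslicing the atlas obliquely and warping the slices, saving every transform.

In week two, agree written definitions for six to ten landmarks per section, including internal structures. Have two people independently locate them in the tissue, the simulated stack and the 3D atlas before seeing any transforms or registrations. Marking error can hide differences between programs, and the known transforms expose consistent mistakes that repeat marking misses, even if you're working alone.

In week three, freeze the settings and run the other four brains and the simulated stack, rotating program order. Save results before and after manual correction, capped at perhaps five minutes per section.

In week four, report median and 90th percentile error in micrometres, separating in-plane from anteroposterior error, along with failures and hands-on time. Give annotator, program and combined errors for the simulation, and label real scores as combined. Simulated slices lack tears and Waxholm's have MRI contrast, so they're only a rough guide for Nissl. If the lab mainly counts cells by region, add Dice overlap for a few outlined structures. Compare brain by brain, since sections aren't independent, and let ease of use decide a close result.

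Take one section through to exported coordinates in every program on day one, because axis conventions often differ.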